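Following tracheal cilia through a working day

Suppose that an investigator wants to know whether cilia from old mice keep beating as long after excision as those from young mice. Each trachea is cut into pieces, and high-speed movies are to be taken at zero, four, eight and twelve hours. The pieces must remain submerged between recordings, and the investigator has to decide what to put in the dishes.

Excised mouse cilia depend on supplied potassium and glucose for prolonged beating, but they manage twelve hours without added calcium, magnesium or buffer. Dissect and hold the pieces in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. Ordinary saline lets beating stop within hours, and potassium alone still allows slowing. With glucose, expect frequency to rise by around a third, so compare ages at equal times after excision. Support for this mixture is limited, so first check frequency, flow, viability and pH over a full day against serum-supplemented L-15.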